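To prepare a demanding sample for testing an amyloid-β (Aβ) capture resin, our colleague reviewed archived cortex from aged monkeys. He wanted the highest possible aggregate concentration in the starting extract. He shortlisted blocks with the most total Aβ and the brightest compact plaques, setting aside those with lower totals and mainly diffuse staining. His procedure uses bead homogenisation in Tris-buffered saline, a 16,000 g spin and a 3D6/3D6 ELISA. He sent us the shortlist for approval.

The rejected blocks should go back on the shortlist. Much of the Aβ in his preferred tissue sits in dense cores that he will discard with the pellet. Loose deposits appear to break up during homogenisation and stay suspended at 16,000 g, so the blocks with lower totals could make the richer extract. That explanation is unproven and drawn from mice, which makes a pilot necessary.

He should process equal masses of both tissue types identically, respin a portion of each supernatant at 100,000 g, and titrate all portions in his ELISA. The best source gives the largest product of supernatant volume and the dilution factor that reaches his target signal.

He should also calculate 1 − C100/C16 from the concentrations after the two spins. A high value means that most of the signal is sedimentable, so he must mix while dispensing and expect losses if he clarifies the extract before loading. If the resin is meant for aggregates soluble at 100,000 g, he should rank that fraction instead, and his original blocks may then win.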